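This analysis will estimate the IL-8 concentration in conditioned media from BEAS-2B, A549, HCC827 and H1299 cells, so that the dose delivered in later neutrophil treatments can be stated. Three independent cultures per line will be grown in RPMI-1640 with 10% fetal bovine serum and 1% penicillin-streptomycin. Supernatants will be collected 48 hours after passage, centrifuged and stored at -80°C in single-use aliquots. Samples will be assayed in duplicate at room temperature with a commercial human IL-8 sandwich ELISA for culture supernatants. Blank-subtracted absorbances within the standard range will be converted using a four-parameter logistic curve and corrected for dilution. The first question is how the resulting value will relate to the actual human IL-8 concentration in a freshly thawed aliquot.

Let's start with what reaches the well: human IL-8 in medium containing 10% bovine serum. Could the serum add signal? We would need bovine IL-8 to be recognized by both antibodies and be abundant enough to rival the human protein. These cultures should yield very roughly hundreds to thousands of picograms per milliliter, so any serum contribution is likely to be negligible. Unconditioned complete medium would show us that background.

Could serum suppress detection instead? We would need recovery to shift by more than roughly 20% to matter for a stated dose. Kits for culture supernatants are designed for this sort of medium, and dilution reduces any mismatch further, so that is unlikely.

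Serum may also change how much IL-8 the cells secrete. But whatever they secrete is really in the aliquot and will reach the neutrophils, so it creates no measurement error.

We should therefore expect the dilution-corrected value to closely approximate the actual human IL-8 concentration in a freshly thawed aliquot, within ordinary assay error of roughly 10 to 20%. Since the assay and treatment aliquots each undergo one thaw, we can state the dose as that value multiplied by the fraction of conditioned medium in the treatment.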